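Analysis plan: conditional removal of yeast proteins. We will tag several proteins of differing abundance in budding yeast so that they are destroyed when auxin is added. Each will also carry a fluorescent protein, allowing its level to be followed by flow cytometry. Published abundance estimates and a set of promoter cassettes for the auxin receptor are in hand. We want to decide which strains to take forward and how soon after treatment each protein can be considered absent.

1. We will integrate OsTIR1(F74G) under the moderate ADH1 promoter as the default. Choosing the strongest promoter seems safer, but receptor is already not limiting with ADH1. TDH3 (GPD) offers no gain, and can both increase loss before treatment and leave more target afterwards. Excess receptor may occupy target and ubiquitin ligase separately instead of bridging them, although this is unproven.

2. Targets will carry mIAA7 or AID*, facing the cytosol or nucleoplasm. These disturb untreated levels less than mAID does.

3. Growing cultures will receive 0.5 µM adamantyl-auxin and be sampled at 0, 15, 30, 60, 90 and 120 minutes. Up to 5 µM may help slightly for very abundant targets.

4. We will record the signal F(t), the untagged background B and the tagged, receptor-free signal N. Basal loss, 1 − (F(0) − B)/(N − B), will be reported separately from the fraction remaining, (F(t) − B)/(F(0) − B).

5. Results will be judged against abundance. Around the 80th to 90th percentile, about 90% loss in 30 minutes and over 95% in 60 is attainable, and a plateau above 10% will prompt troubleshooting. The top 5% may need two hours or longer. The most abundant proteins may lose half at best, which extra receptor will not rescue.

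6. Where depletion disappoints, we will compare ADH1 with the weak RNR1 promoter before adding receptor or localisation signals. We will keep whichever leaves least target at the assay time with acceptable basal loss.

7. Where basal loss is unacceptable, we will express receptor through GEM-GAL, briefly pre-inducing with 800 nM estradiol. Adding it together with auxin costs about an hour, while overnight induction causes more basal loss than ADH1.

These expectations rest on a few abundant, C-terminally tagged proteins in W303, so we will recheck receptor level for scarce targets and other growth conditions.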